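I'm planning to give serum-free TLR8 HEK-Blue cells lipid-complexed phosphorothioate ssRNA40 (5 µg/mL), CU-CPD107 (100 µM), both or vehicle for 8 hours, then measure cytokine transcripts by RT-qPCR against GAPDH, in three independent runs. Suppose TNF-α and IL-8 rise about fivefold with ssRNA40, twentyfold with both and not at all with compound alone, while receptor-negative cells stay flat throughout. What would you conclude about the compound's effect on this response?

Let's put the four conditions side by side. Vehicle is one, compound alone is one, RNA is five and the combination is twenty. With a compound that does nothing alone, either adding or multiplying the separate effects predicts about five. We see four times that, or about two PCR cycles, for both transcripts.

Could 100 µM compound be stressing the cells or lowering GAPDH? To explain the result through normalisation, GAPDH would have to fall about fourfold specifically in the combination. General stress or a reference-gene artefact should also show up with compound alone or in receptor-negative cells. Both stay flat, so this is unlikely, and the raw GAPDH values give us an easy check.

We might also wonder about the phosphorothioate backbone, which changes nuclease resistance and protein binding. Unmodified RNA could give a different degree of enhancement. However, the backbone is identical with and without compound, so it cannot invalidate this comparison. It matters only if we extend the claim to natural RNA.

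Finally, the compound could improve RNA delivery or processing instead of acting on the receptor itself. The receptor-negative cells cannot exclude that, because extra RNA would still need TLR8 to signal. This leaves the mechanism open, but either route would be a real enhancement of the response we are asking about.

We would conclude that CU-CPD107 potentiates the TLR8-dependent TNF-α and IL-8 transcript response to ssRNA40 about fourfold, while having no detectable agonist activity alone at this dose and time. It is fair to call that synergy under these conditions. Claims about direct co-agonism at the receptor, secreted cytokine or unmodified RNA would need their own experiments.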